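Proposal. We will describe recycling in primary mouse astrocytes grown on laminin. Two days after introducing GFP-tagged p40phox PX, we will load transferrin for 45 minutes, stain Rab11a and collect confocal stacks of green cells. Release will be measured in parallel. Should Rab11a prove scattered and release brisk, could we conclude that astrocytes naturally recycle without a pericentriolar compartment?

Review. You would describe a native arrangement using only cells in which a label has engaged the machinery. A label that holds its target can obstruct it, and the consequences are then credited to something else. In endothelial cells, an antibody used to reveal secreted cargo traps it, making an actin drug appear responsible for extra granule fusion that the drug alone does not produce.

Your PX domain holds PI3P, and astrocyte identity would get the credit. The likely error is too little central Rab11a, reported as a specialisation.

In fibroblasts, expressed PI3P probes can produce exactly your proposed result. As with Vps34 inhibition, the central compartment vanishes, while transferrin departs at its usual speed, apparently straight from early endosomes. Restricting analysis to faint cells does not exclude this. Astrocytes need their own test, so please add untransfected cells, GFP alone and non-binding PX R57Q. Locate centrosomes with γ-tubulin and measure the juxtanuclear and subnuclear shares of Rab11a. A cluster in the controls that is missing with PX would implicate the probe. Claim a natural absence only if probe-free astrocytes also lack it.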